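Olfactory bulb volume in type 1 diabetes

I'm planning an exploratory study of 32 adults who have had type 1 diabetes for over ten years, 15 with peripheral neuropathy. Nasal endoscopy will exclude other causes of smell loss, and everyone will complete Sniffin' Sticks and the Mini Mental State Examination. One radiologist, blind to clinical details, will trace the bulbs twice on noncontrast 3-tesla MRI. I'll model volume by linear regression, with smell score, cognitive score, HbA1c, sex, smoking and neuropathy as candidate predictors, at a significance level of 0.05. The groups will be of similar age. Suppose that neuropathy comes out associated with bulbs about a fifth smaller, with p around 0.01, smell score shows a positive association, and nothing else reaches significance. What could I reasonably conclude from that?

With only 32 people, the p value relies on reasonably well-behaved residuals, so it is natural to ask whether skew or unequal variance could have created the finding. That is unlikely here. Bulb volume is a continuous measurement with a limited range, and groups of 15 and 17 are balanced enough to tolerate moderately unequal variances. Linearity is not an issue for a yes-or-no predictor such as neuropathy. It would take a marked departure, such as an extreme observation obvious on a routine residual plot, to undo a difference of a fifth at p around 0.01.

You could reasonably conclude that, in this sample with long-standing type 1 diabetes, peripheral neuropathy is associated with roughly 20% smaller olfactory bulbs, and that larger bulbs go with better smell. Similar ages, endoscopy and blinded tracing support that reading. Report the estimates with confidence intervals as exploratory associations worth replicating. They do not establish cause, and the nonsignificant predictors remain open at this sample size.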